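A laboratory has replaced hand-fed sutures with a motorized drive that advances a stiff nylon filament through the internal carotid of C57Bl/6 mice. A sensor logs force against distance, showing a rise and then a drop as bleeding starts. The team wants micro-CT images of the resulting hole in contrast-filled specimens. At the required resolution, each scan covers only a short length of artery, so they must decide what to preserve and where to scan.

The scan region follows from the filament's path.

A stiff filament tends to travel straight, whatever pushes it. To remain inside a bending vessel, it must turn through 180° minus the vessel's angiographic angle. Just inside the C57Bl/6 skull, the internal carotid's angle is roughly 125°, requiring a turn of about 55°.

The tip meets this bend before the bifurcation. If it fails to turn, it loads the wall and breaks through, so a force peak cannot establish arrival at the bifurcation. This mechanism is unproven, but it fits the mostly proximal punctures seen in this strain.

Some tips do pass the bend. Coverage must therefore start at the carotid canal and extend into the middle and anterior cerebral arteries. Preserve that whole length, and acquire overlapping scans from the canal outward until you see a breach with intact vessel on each side.

Because device, filament size and strain may shift the site, first run the drive in freshly euthanized mice. Advance about 2 mm beyond resistance, leave the filament in position and dissect to see its exit.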